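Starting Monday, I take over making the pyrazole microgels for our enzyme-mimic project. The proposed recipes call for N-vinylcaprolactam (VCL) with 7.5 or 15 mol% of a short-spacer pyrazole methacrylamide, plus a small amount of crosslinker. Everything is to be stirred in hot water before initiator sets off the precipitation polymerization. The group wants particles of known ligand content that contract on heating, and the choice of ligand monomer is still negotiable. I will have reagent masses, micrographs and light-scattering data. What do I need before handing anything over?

I should measure the composition of the 15 mol% preparation by proton NMR with an internal standard, and change to BPMA-L if it is too rich in comonomer. Reagent masses will not give me the content. Short-spacer pyrazole methacrylamides are overrepresented in VCL particles made by aqueous batch polymerization, increasingly so with higher loading and more pyrazoles. They reach about double the target, and at 15 mol% the worst products are comonomer alone. Even those form evenly sized spheres, so micrographs would not warn me.

First, I will compare hydrodynamic radii at 20 and 50 °C. No change points to a complete absence of VCL. Contraction still leaves room for enrichment, so I continue either way.

Second, I will dialyze a portion, dry it and record its mass, m, in grams. It goes into deuterated chloroform with an accurately known amount of benzyl benzoate.

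Third, I will inspect the spectrum for poly(VCL) signals, since their absence indicates exclusion, and integrate a comonomer peak with nothing underneath it.

Fourth, I will calculate comonomer moles from n = n_standard × (I/H)/(I_standard/H_standard). Each I is an integral, and each H is the number of protons behind it.

Fifth, I will assign the remaining mass to VCL, neglecting crosslinker. That gives v = (m − nM)/139.2 moles, where M is the comonomer's molar mass, and a ligand fraction of n/(n + v).

If the group ends up insisting on this methacrylamide, I have two partial remedies. Adding it 3 minutes after initiation lessens the enrichment and gives bigger particles, with the aim of putting ligand near the outside. Staying with batch addition and dropping toward 5 mol% also lessens it. Both leave an excess, so I would repeat the NMR and report that figure.

Otherwise my rule is simple. A result near 0.15 means the recipes stay. A clearly higher one means I remake both lots with BPMA-L, the long-spacer bis(pyrazolyl) methacrylate that is incorporated in line with its feed from 5 to 15 mol%.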